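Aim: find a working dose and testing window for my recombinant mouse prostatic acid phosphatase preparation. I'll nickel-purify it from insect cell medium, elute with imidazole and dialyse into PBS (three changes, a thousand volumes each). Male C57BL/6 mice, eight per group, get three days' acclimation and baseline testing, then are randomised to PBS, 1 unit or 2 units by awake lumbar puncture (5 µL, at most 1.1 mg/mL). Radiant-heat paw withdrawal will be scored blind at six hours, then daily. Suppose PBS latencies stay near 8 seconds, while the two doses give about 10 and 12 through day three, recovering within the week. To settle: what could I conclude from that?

Latencies would be up by about 25% at 1 unit and 50% at 2 units. With randomisation, blind scoring and steady controls, drift, habituation and scorer expectation are poor explanations.

Could the injection or something carried with the enzyme slow withdrawal? The PBS mice get the same puncture and volume and stay at 8 seconds, which accounts for the procedure. Three thousandfold dialysis changes give up to a billionfold dilution, taking a few hundred millimolar imidazole to below nanomolar at equilibrium. Even far poorer exchange would leave negligible imidazole or free nickel. The protein load is at most 5.5 µg, and there is little reason for that much inert protein to blunt heat responses for three days. Inflammatory contaminants would tend to shorten latencies. A graded, sustained effect that then resolves fits the enzyme, which converts extracellular AMP to antinociceptive adenosine, much better than any of these.

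Provided the differences stand clear of the scatter among mice in a repeated-measures analysis, I could conclude that my preparation produces a dose-dependent, reversible reduction in heat sensitivity in these male mice, lasting about three days. I would take 2 units in 5 µL as the working dose, keep 1 unit for when I want a smaller effect, and test on days one to three, with a reading at about a week to confirm return to baseline.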